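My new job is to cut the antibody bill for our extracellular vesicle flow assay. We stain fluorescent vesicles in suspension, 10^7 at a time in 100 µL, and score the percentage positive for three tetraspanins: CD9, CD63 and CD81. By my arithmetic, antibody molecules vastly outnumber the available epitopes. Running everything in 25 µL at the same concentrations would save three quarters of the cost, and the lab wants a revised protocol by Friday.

That arithmetic doesn't establish that the vesicles get labeled. This very change can cost about three quarters of the CD63-positive percentage without touching CD9 or CD81, and twice the antibody concentration may leave it just as low. Why is unsettled, since a larger reaction both dilutes the vesicles and provides more antibody for each one.

So each marker gets its own decision. For 10^7 vesicles, I'll start CD63 at 10 µg/mL in 100 µL, CD81 at 5 µg/mL in 25 µL, and CD9 at 2.5 µg/mL in 25 µL. Those values rest on one cell line and one antibody apiece. I'll therefore run all three at both volumes, over 2.5–20 µg/mL and inputs from 2.5 × 10^6 to 10^7, with an isotype for every dose.

A cheaper condition passes only if extra antibody, extra volume and fewer vesicles each leave the percentage positive no higher. Steady brightness isn't enough. Wherever volume matters, I'll try saving money by cutting vesicles and volume together, checking the result against the full reaction.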